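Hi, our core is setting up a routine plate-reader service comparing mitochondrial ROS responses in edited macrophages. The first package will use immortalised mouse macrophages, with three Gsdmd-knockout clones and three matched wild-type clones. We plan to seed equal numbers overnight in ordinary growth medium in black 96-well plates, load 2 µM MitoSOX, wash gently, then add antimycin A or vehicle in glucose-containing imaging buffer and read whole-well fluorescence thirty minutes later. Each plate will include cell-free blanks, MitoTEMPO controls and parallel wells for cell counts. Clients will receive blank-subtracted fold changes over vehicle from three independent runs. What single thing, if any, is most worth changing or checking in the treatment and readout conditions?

For whole-well MitoSOX fluorescence to compare genotypes fairly, I need the cells to load similarly, stay intact and remain attached. Gasdermin D could upset that, because its pores permeabilise membranes, damage mitochondria and allow oxidised dye to redistribute and brighten on nuclear DNA. Wild-type cells could then differ from knockouts for reasons other than superoxide. But pore formation ordinarily needs an activating stimulus. These cells sit in ordinary medium, with no priming or inflammasome trigger, and thirty minutes of antimycin is unlikely to cause appreciable pyroptosis.

Antimycin also lowers the membrane potential that drives MitoSOX uptake. Here the dye is loaded and washed before treatment, so both treatment groups start with the same loading. Energy collapse seems unlikely too, since immortalised macrophages are strongly glycolytic and the buffer supplies glucose. At 2 µM, the probe is less likely to disturb respiration or spill into the cytosol than at higher loadings.

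I next consider the measurement itself. A monolayer gives a modest signal, and a vehicle reading close to background would make fold changes unstable, but the blanks on every plate will already expose that. Unequal overnight growth is covered by the parallel counts and largely cancels when each clone is divided by its own vehicle. Three clones per genotype across three runs guard against a clonal quirk or a bad day. Red fluorescence is not entirely specific for superoxide, but the service offers a comparative mitochondrial ROS response, and a defined complex III stimulus with MitoTEMPO controls supports that description.

I see little risk that these treatment and readout conditions will manufacture a genotype difference, and nothing that warrants a change or an extra experiment. I would run the package as planned.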